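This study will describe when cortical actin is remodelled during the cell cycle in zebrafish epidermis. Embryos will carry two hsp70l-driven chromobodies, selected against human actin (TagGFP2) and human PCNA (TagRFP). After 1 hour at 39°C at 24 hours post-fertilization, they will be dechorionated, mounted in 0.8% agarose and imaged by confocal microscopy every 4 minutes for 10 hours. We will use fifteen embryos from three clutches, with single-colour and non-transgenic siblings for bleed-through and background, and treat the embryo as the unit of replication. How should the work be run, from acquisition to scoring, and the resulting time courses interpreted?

Chromobodies bind endogenous proteins, so these human-selected probes must recognize the fish versions. Actin is almost identical between the species and PCNA roughly 90% identical, making failure unlikely. Labelled microridges and replication foci will confirm binding in the movies themselves.

Once fluorescence appears, acquire sequential-channel stacks at 28.5°C, using the siblings to correct background and bleed-through. Score punctate nuclei as S phase, subsequent uniform nuclei as G2, signal dispersal as mitosis and reformed nuclei as G1. Measure cortical-to-cytoplasmic actin ratios, since probe levels drift after induction. Align tracks to nuclear envelope breakdown and average within embryos. Changes recurring at the same phase across embryos and clutches identify when the cortex is remodelled.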